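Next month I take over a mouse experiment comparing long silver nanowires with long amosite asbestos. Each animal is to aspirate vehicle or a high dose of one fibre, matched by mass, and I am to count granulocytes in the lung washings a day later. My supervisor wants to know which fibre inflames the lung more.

Counts alone could flatter amosite, which can yield fewer granulocytes than the wires despite worse lesions. Washing samples only free airspace cells. Using well-replicated groups, I'll lavage one lung, score its unwashed partner blind, and stain both for neutrophils.

If amosite leaves proportionally more behind, I'll suspect undercounting. If even its unwashed lung holds few, I'll lean towards an accurate count with other kinds of damage. Should the two rankings agree, I'll use lavage. Should they conflict, I'll try presenting each separately and declare no winner.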